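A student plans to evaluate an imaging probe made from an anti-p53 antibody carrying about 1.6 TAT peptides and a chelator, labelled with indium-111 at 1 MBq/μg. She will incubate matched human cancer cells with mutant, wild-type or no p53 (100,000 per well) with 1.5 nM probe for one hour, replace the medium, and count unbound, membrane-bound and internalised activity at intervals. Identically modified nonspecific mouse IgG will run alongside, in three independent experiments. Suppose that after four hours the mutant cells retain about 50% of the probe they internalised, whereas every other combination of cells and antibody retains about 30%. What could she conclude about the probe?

The obvious reading is that the probe enters cells and is held there by binding mutant p53. This fits the biology, since mutant p53 often accumulates to high levels, whereas wild-type p53 is rapidly degraded and offers little to bind.

Could the conjugate be injuring cells, so that leakage or detachment creates the difference? At 1.5 nM antibody, TAT is only about 2.4 nM, roughly a thousandfold or more below the micromolar levels at which such peptides damage membranes. The activity is about 0.2 MBq/mL for one hour, and any radiation-induced death would develop mostly well after the four-hour measurement. The control IgG also carries the same peptide and isotope into the same mutant cells, yet gives only 30% retention. Toxicity is therefore not a credible explanation.

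Provided the difference is consistent across her three experiments, she can conclude that the probe is internalised and selectively retained in the mutant cells, as expected if some reaches and binds intracellular p53.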